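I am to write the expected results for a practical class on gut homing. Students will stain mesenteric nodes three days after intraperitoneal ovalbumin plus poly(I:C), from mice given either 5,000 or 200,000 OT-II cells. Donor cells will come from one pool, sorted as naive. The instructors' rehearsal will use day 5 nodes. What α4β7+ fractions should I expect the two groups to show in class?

Most people would worry about previously activated donor cells skewing one group, but a shared, sorted naive pool takes care of that.

The rehearsal, however, looks at a later stage of the response than the class does. Living systems keep adjusting after a stimulus, and groups that end up alike may have differed widely along the way. Bacteria in fish-tank water can diverge under antibiotics and then look like controls soon after dosing ends, possibly because the water is replaced.

Our rehearsal resembles that late water sample. It should show similar fractions, and if I copied it into the answer sheet, students who found a real difference would blame their staining.

Timing alone can't tell me which group will be higher, and the argument that abundant cells compete for priming points the wrong way. With this regimen, transfers of 50,000–200,000 give a greater α4β7+ fraction on day 3 than 5,000. The cause is unknown, and the difference is gone by day 5.

I'll predict a higher fraction in the 200,000-cell group, with no detectable difference in CXCR5+ frequency or, if measured, relative egress. I'll also add day 3 nodes at both doses to the rehearsal, subtract low from high to estimate our own gap, and label the class result as dose-dependent.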